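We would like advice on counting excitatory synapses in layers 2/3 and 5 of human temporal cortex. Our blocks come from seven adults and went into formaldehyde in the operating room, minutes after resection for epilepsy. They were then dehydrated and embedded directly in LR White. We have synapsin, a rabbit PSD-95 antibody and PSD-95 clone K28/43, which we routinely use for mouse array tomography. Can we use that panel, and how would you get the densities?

Yes, go ahead with K28/43. That clone becomes a problem in resin sections of autopsy cortex, where specific labeling nearly disappears, and after osmium, where it labels nonspecifically. Your tissue was fixed straight from surgery and embedded without osmium. It works well in such material, so there is no reason to screen replacements.

1. Cut ribbons of serial 70 nm sections containing both layers. Having them on one coverslip keeps staining differences out of the comparison.
2. Titrate on spare ribbons from several patients, starting around your mouse dilution, as you would for any new set of blocks.
3. Stain with K28/43, synapsin and a nuclear dye. Include your rabbit antibody on the first ribbons as a routine check that the two PSD-95 labels coincide.
4. Image the same fields through the series with constant settings, then align the sections. Choose fields by layer, without regard to how bright the staining looks.
5. Mask lipofuscin. It is common in adult human cortex, fluoresces in several channels and can be mistaken for labeling.
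6. Inspect the puncta. Real ones usually continue through at least two sections, sit next to synapsin and stay out of nuclei. Apply one counting rule to every stack.
7. Divide the number of paired PSD-95 and synapsin puncta by the volume analyzed. That volume is the unmasked area summed over all sections, in square micrometers, multiplied by 0.07 micrometers. Also record the fraction of PSD-95 puncta that are paired, which helps reveal a poor staining run.
8. Compare layers within each person, treating the patient as the unit of replication. If one layer has a lower density, confirm it with a second PSD-95 antibody before interpreting it.

Keep your present fixation and embedding, and use K28/43 for all seven patients.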